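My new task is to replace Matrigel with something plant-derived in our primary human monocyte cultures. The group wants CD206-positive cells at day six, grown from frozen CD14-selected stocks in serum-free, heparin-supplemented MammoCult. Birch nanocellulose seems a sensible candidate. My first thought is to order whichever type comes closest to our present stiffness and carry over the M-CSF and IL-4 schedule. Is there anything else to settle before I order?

Stiffness won't settle this, because equally stiff nanocelluloses affect monocytes differently, probably through their surface groups. The phosphorylated kind induces CD206 on most cells unaided, rivaling M-CSF plus IL-4 on plastic. Carrying over our cytokines everywhere would conceal that.

I'll order phosphorylated gel and pilot it without cytokines, giving each of three donors untreated and cytokine-treated plastic controls. Anyone needing conventional M2a cells should keep the cytokines. For our M2-like cultures, I'll switch if live yield is adequate and CD206 sits well above untreated plastic, close to the treated control.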